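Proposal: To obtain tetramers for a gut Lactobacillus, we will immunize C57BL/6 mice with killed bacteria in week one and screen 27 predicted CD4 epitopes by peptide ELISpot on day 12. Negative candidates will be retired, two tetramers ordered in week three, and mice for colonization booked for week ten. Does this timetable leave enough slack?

Review: Every date depends on detecting individual specificities within a response to an entire cell. With so many targets available, each probably attracts only a sliver of that response, often too little to count. Your day-12 plates could therefore retire peptides whose tetramers would work in colonized mice, leaving nothing to order in week three. The size of this risk is unknown, and spare weeks alone won't reduce it.

Schedule two 12-day rounds of peptide immunization, with killed bacteria as a recall antigen, so that natural processing is judged on expanded populations. Begin with three pools of nine, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant, and recall with subpools of three. Then prime new mice with the promising subpools. In both rounds, run bacterial wells beside the peptide wells and require each to exceed adjuvant-only controls after background subtraction. Move the tetramer order to about week six, and shift colonization accordingly.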